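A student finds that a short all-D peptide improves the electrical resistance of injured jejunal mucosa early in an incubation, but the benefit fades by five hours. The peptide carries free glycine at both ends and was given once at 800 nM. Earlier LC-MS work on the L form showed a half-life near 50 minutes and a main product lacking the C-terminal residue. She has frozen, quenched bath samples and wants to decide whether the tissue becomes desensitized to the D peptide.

Question 1. Can she interpret the fading response as desensitization under constant exposure?

She cannot yet, because exposure has probably dropped sharply. Glycine is not chiral, so an all-D design leaves these terminal residues available to peptidases. A sensible provisional half-life is twice the L value, or 100 minutes. Using fraction remaining = 2^(−t/half-life), she should expect one eighth of the dose, or 100 nM, at 300 minutes. A margin of 50 to 200 minutes gives about 12 to 280 nM. Loss of active peptide could therefore explain the fading without any change in tissue sensitivity.

Question 2. How should she establish what the tissue was actually exposed to?

She should calibrate from 8 to 1,000 nM in bath terms and verify the low end after quench dilution. She needs several time points within the first 200 minutes, plus the final one, and should run a pilot if her stored samples lack them. A plot of ln(concentration) against time gives the half-life as −0.693/slope, provided it does not curve. This check matters because the factor of two comes from limited evidence and does not agree with every laboratory's experience.

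She should also follow products lacking the N-terminal glycine, the C-terminal glycine and both. The major product may shift with D-substitution, so finding little of the familiar fragment would not prove stability. Products that rise while the parent falls support cleavage over simple uptake or adsorption.

Question 3. What experiment would then address desensitization?

She should renew the bath often enough to hold the parent near its initial level, with matching changes in vehicle controls. Renewal every third of the measured half-life keeps it at about 80% or more. A sustained response would point to depletion or fragment interference, whereas continued fading would make desensitization more plausible. To examine interference, she should add the main fragments together with fresh parent at the ratios she measured, since inhibition at a large excess would not establish a role in her chambers.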